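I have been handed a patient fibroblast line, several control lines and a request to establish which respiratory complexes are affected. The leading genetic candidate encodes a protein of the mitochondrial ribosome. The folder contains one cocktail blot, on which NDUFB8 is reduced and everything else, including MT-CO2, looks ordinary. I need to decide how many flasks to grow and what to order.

My first instinct is to cross off complex IV, since a faulty mitoribosome ought to lower a protein it makes. But MT-CO2 can persist in these cells while the enzyme is deficient, even in fatal disease. Repeating the cocktail could simply repeat a false negative.

So I need enough cells for respiratory chain enzyme assays as well as lysates. I also need an antibody against nuclear-encoded COX4, which may reveal a loss that MT-CO2 misses. It would crowd NDUFB8 on the blot, so I will run another membrane and use total protein to check loading.

I will set my rules now. Activity under our reference range means complex IV is deficient. Either marker repeatedly under the control range means abundance is reduced. Only normal activity plus several normal subunits lets me write "unaffected in fibroblasts."

The evidence is too thin for me to assume that COX4 always drops first, so I will keep both markers. For today, complex IV is undetermined and the candidate gene is as plausible as before.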